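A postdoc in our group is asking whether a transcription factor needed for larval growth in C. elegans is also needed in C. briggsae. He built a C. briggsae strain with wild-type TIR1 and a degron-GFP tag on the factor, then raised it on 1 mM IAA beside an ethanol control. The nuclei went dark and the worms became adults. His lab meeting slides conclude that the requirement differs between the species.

The evolutionary claim is premature, because the choice of auxin could produce this apparent difference. In C. elegans, one tagged protein can give arrest with one auxin and none with another, despite similar loss of fluorescence. Neither IAA nor K-NAA is reliably the more effective. That knowledge rests on few proteins and may not carry over to C. briggsae, so he should check directly.

The essential addition is a separate K-NAA treatment. He should compare 4 mM K-NAA with unsupplemented medium, and 4 mM IAA with an equal amount of ethanol, since his lower IAA dose may also have hidden a phenotype. The untagged TIR1 line belongs on all four media to establish that this species tolerates them.

He should then stage at least 100 synchronized worms per treatment each day for four days, examine adult gonads, and verify depletion across several tissues. If either compound reproducibly arrests only the tagged worms, both species need the factor. If depleted worms develop normally on both, a claim this important still deserves a null allele.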